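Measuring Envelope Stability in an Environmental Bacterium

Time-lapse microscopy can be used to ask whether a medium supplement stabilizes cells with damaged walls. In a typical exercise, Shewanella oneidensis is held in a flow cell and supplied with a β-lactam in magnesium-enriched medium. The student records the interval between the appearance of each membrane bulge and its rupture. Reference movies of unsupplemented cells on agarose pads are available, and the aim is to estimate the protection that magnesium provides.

The pads are an unsuitable baseline, because even mild flow can detach bulges, which cease growing and persist. Run unsupplemented cells with the same device, flow rate, drug and medium switch, and measure protection against these. Score a bulge as detached when a gap opens or it moves independently, and treat this as an outcome competing with rupture. Report detached fractions, and give lifetimes including and excluding those bulges. The evidence is limited and comes from E. coli, so check whether bulges separate and plateau in radius in this organism.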